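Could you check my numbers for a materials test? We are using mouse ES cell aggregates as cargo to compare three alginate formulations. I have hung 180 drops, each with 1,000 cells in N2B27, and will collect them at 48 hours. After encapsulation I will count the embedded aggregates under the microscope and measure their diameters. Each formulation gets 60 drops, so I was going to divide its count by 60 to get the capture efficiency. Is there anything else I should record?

Your cargo forms as cells gather within each drop, and in N2B27 they typically gather into several unequal aggregates. One apiece is what serum-and-LIF drops or round-bottomed wells give, so dividing by 60 could inflate efficiency severalfold.

Just before collection, photograph about ten undisturbed drops and average their aggregate counts, including small ones, to get k. Measure it yourself, because the existing evidence is thin. Your input per formulation is 60 × k × the fraction recovered at collection. Divide by that, and compare full diameter distributions before and after embedding.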